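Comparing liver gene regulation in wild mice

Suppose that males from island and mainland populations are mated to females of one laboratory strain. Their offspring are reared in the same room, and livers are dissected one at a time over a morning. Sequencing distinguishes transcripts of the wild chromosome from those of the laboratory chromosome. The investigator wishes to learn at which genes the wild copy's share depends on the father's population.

Alternate island and mainland animals at dissection, and record the sequence. Sharing a nucleus does not stop two alleles from following the clock differently, so their ratio can drift enough to imitate divergence. Using precision weights, regress log2(wild count/laboratory count) on population, block, dissector and a cubic in order within dissector, simplifying for small samples. Drift may be weaker indoors than in field plants, so gauge it by counting the genes associated with order and with population. If one population was dissected entirely first, regression cannot reliably separate the two. Report confounding and sample again.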